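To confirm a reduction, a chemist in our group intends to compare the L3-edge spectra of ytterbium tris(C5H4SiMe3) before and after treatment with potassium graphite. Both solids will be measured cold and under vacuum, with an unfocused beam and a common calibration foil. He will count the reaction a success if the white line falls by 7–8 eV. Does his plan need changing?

His criterion suits this compound. It would wrongly reject the reduced Gd, Tb, Dy, Ho, Er or Lu analogues, whose added electron occupies 5d and moves the white line by roughly 2 eV or less. Ytterbium accepts the electron into 4f and shows the full shift. It also retains the low-energy shoulder whose loss identifies those other reduced complexes, so checking for that would not help. He should overlay the calibrated, normalized spectra and assign Yb(II) if the product's peak lies 7–8 eV lower, just as planned.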